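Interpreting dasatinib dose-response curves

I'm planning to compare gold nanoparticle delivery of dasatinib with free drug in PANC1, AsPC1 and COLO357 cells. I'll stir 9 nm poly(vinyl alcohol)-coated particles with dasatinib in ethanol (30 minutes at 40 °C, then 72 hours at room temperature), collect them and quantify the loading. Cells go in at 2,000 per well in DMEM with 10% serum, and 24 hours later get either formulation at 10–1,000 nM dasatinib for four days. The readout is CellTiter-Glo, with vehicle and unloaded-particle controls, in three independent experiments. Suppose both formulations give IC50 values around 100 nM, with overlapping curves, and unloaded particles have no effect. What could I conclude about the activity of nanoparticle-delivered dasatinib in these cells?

The interpretation depends on whether dasatinib stays on the particles long enough for them to deliver it. Stirring in ethanol creates no covalent linker, so the drug is held by adsorption to gold or association with the polymer.

At 100 nM, dasatinib amounts to about 49 ng/ml. An illustrative 1% loading would mean roughly 5 µg/ml gold, or about 1 nM particles. Medium with 10% serum contains roughly 40 µM albumin, hundreds of molecules for each drug molecule, and albumin binds dasatinib. Cystine and other medium components also compete for gold. The dose is below the drug's solubility limit, so saturation will not halt release.

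The timing points the same way. Adsorbed small molecules commonly leave over minutes to hours under such conditions, and free dasatinib enters cells within minutes. Particles of 9 nm barely sediment, and 2,000 cells occupy only about 4 nl in roughly 100 µl, so they will probably internalise only a small fraction. Even a release half-life of 24 hours would free about 94% of the drug over four days. Keeping most of it bound would require a half-life longer than the assay, which nothing in this preparation ensures. Overlapping curves are just what release predicts, and unloaded particles cannot test for it.

The supported conclusion is that the formulation supplies active dasatinib with about the same four-day potency as free drug, and that the carrier alone is not detectably toxic. Most likely, both groups were responding to free dasatinib, so the result does not demonstrate nanoparticle delivery or activity of bound drug. To distinguish these, incubate the formulation in complete medium at 37 °C, pellet the particles at intervals from minutes to 96 hours, and measure dasatinib in the supernatant by LC-MS, with a free-drug recovery control. If particle-free supernatant reproduces the curve, release is sufficient to explain the activity.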